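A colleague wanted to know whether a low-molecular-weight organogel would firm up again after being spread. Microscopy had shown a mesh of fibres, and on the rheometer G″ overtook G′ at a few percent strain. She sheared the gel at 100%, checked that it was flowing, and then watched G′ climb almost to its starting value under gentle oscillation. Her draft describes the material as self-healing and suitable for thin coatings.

The test stops at 100% strain, whereas spreading a coating goes far beyond that. G″ above G′ shows flow, but much of the network probably survives and reconnects. A fibrillar gel can heal almost fully from 100% and regain only about a tenth of its stiffness after several hundred percent.

Before making her claim, she should load a fresh sample and record a stable modulus, G′₀, at 1 Hz and a linear probe strain, typically 0.01–0.1%. She should then alternate 3 minutes of breaking with 30 minutes of probing, raising the breaking strain from 100% to 700% in increments of 100%. Recovery is 100 × recovered G′ / G′₀, always against the original baseline.

Because damage accumulates, she also needs fresh samples at 100%, 700% and the strain where recovery halved. Each gets three cycles of 10 minutes of breaking and 50 of recovery. Poor recovery calls for an edge inspection and a repeat with roughened plates.

The draft should report both extremes with their durations, emphasising the severe one. Evidence for 700% is limited, so it is a starting upper limit.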